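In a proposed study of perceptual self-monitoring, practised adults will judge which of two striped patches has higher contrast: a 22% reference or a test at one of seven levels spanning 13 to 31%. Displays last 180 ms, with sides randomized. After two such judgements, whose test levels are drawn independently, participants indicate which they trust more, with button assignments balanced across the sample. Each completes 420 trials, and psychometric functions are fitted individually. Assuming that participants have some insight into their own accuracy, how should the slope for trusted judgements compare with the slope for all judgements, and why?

I first ask what this kind of confidence comparison was built for: simple, brief perceptual decisions made by practised observers. It relies on a monotonic psychometric function, on evidence that varies between decisions, and on two decisions that are comparable and close enough in time to weigh against each other. Contrast judgements fit well. The levels bracket the 22% reference, and independent draws plus sensory noise give plenty of pairs in which one decision has better support.

The method also quietly assumes that choices follow confidence, so I wonder about a habit of picking the first or the more recent judgement. Balancing buttons would not remove that. But both positions draw from the same contrast levels, so choosing by position alone amounts to taking a random sample of judgements, with about the overall slope. A partial preference mostly settles near ties and trims the benefit. To erase it, position would have to override confidence almost completely, which is unlikely in practised people with some insight. Each person's proportion of first choices would reveal such a habit.

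I also consider whether people could simply trust the larger apparent contrast difference. They could, but that apparent difference is the evidence behind the decision, so using it still selects more accurate answers.

I therefore expect a steeper slope for the 420 trusted judgements than for all 840, corresponding to a lower discrimination threshold. Trusting the better-supported decision preferentially discards near guesses and errors, so the retained responses follow the true contrast difference more sharply.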